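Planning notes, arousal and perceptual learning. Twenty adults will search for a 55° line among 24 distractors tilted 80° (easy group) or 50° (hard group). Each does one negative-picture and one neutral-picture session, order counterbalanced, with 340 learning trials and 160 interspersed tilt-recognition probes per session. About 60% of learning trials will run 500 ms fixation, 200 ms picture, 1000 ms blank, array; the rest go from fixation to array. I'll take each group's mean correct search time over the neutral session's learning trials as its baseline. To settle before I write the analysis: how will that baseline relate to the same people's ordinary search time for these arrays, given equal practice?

The baseline won't be a clean measure of ordinary search time, because about 60% of it comes from searches preceded by a picture and a pause.

Neutral content removes the emotional difference, but the event itself remains. Those trials give 1700 ms from fixation to array instead of 500 ms, and the picture predicts exactly when the array will appear. That could speed responses through preparation, or slow them through distraction and drifting gaze, so the direction needs measuring. As a rough illustration, a 50 ms effect would shift the pooled mean by 30 ms. That is small beside a hard search lasting seconds, but noticeable in the easy group and comparable to a plausible arousal effect. Counterbalancing and equal practice won't cancel it.

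For ordinary search time, I'll use correct no-picture trials from the neutral session, about 136 per person before errors. Comparing these with neutral-picture trials within the same blocks will estimate the insertion effect. For arousal, I'll compare negative-picture with neutral-picture trials, which share the same timing.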